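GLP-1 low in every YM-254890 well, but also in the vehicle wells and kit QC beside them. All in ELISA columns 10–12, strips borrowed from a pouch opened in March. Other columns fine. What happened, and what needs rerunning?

The March strips have most likely deteriorated, probably from moisture in the opened pouch. The low kit QC puts the fault in the assay, so those wells tell you nothing about YM. A different strip lot or delayed reagent addition to the last columns could look similar.

Rerun everything from columns 10 to 12 using saved supernatant, fresh strips with matching reagents, new standards and QC. Include two samples from the good columns to check agreement, and don't rescale the old values. If QC is still low only at that end, check pipetting timing and the washer.

The other columns stand if their standards and QC passed. Repeat the cell experiment only if no properly frozen supernatant remains.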